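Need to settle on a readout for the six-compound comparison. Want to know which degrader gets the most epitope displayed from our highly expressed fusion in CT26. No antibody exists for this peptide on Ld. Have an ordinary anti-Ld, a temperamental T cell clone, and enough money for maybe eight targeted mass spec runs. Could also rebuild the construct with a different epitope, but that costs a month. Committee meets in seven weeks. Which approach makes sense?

I would try ranking the compounds with your ordinary anti-Ld, then spend the mass spec runs on confirmation. Ld is unusually limited by peptide supply, so a good epitope from an abundant fusion may raise its surface level measurably. That is only a proxy, and it needs a pilot, since Ld may stay flat even when your epitope increases.

In week one, treat fusion-expressing and parental CT26 with all six compounds and vehicle for about 1, 2, 4, 8 and 16 hours. The early points matter because a fast degrader's effect can fade as the antigen pool empties. Stain for Ld, with Kd or Dd as a reference, and measure degradation alongside. You want an increase confined to Ld and to the fusion line. Use overnight peptide incubation as a positive control, and check that your antibody recognizes folded Ld, as 30-5-7 does. If it works, run dose responses in three independent experiments.

Order the heavy peptide standard and book the instrument now. Around week four, use one run to establish detection, six for vehicle and the top two compounds in biological duplicate, and keep one spare. Start with roughly 100 million cells per sample, and compare per cell, since normalizing to Ld would cancel part of the effect.

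If Ld does not move, rank with the T cell clone, using one batch, fixed targets and a peptide standard curve. If that fails too, run all six compounds and vehicle once by mass spec, trusting only large differences. Skip the rebuild, which costs too much time and measures a different epitope.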